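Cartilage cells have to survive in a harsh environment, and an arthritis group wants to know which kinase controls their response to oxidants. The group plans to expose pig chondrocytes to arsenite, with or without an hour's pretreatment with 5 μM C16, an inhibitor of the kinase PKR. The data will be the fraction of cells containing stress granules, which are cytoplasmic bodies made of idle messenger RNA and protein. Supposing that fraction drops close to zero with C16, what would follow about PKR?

Start from how a granule count arises. A kinase phosphorylates the initiation factor eIF2α, translation stalls, messenger RNA is freed from ribosomes, and proteins gather it into visible bodies. The microscope records only the last event, so an interruption anywhere gives the same low count.

Such ambiguity is real in rat kidney NRK-52E cells, where 5 μM C16 stops granules forming, leaves eIF2α phosphorylation undiminished, and drives the nuclear proteins HuR and TIA-1 into the cytoplasm. If pig chondrocytes share that response, the count would falsely suggest a silenced signal. The design follows from this.

First, the drug and the stress can each change the cell, so run vehicle, C16, arsenite and both together at the planned doses and times.

Second, and most important, observe the middle of the chain. Blot for phosphorylated and total eIF2α alongside granules stained for the endogenous marker YB-1.

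Third, stain HuR and calculate mean nuclear intensity divided by mean cytoplasmic intensity. A ratio below the corresponding drug-free condition shows relocation.

Granule loss with unchanged phosphorylation cannot be assigned to weaker eIF2α signaling, whatever HuR does. In that event, try a lower dose that still inhibits PKR, or deplete PKR, without assuming either will cure it. Loss of both granules and phosphorylation calls for genetic confirmation, since several kinases act on eIF2α. Normal granules permit the usual analysis, with any HuR shift noted as a side effect.

A student might ask, "So why do the granules go away in the kidney cells, and would knowing change our plan?"

The cause is unsettled. The displaced proteins might keep untranslated RNA soluble, or C16 might alter granule proteins through other kinases while relocation happens alongside. The plan is the same either way, because in both cases the count falls without the signal falling. Run the four conditions, and require genetic confirmation before naming PKR.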